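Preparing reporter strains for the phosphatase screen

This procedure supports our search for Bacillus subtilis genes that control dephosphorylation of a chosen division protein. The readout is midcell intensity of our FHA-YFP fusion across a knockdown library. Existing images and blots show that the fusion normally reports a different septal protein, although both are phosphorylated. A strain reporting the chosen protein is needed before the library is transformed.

Most people would first copy the preferred motif into the chosen protein. That can leave the entire screen reporting the old target, which may hold the sensor through another surface or supply most accessible phosphothreonine.

1. Test threonine-to-alanine versions of both proteins in any edited strain, because midcell position cannot distinguish them. Check morphology in screening medium.
2. Confirm phosphorylation of edited proteins, since editing can disturb kinase recognition.
3. Compare domains with different peptide preferences. A shared target suggests that availability dominates.
4. Model both whole phosphoproteins with the sensor. Seek contacts unique to the old target, because docking confidence alone may not separate them.
5. Mutate those contacts on each partner and on both, since a real interface should matter from either side. Exclude altered phosphorylation, low sensor levels and aggregation, which also dim septa.
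6. Remove the old phosphosite to eliminate competition, then try other domains or graft the surface with the motif. Neither approach is established.
7. Start screening only when signal requires the kinase and the chosen threonine. Retest if you restore the old site, because it may reclaim the sensor.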